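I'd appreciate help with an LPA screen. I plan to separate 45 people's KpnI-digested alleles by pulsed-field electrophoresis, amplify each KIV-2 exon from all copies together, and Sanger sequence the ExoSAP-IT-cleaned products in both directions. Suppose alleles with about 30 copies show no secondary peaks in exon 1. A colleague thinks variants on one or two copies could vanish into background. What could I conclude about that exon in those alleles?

Separating the alleles removes dilution by the other chromosome, but each trace still averages about 30 repeats. Assuming equal amplification, a variant on one copy contributes about 3% of the signal at its position, and a variant on two copies contributes about 7%.

The colleague's concern depends on how those fractions compare with background. Routine Sanger sequencing reliably reveals a minor base at roughly 15 to 20%, or perhaps 10% in very clean traces. Baseline noise commonly reaches several percent, and peak heights vary with sequence context. Reading both strands helps confirm a visible peak, but the variant is equally diluted in each, and ExoSAP-IT cleanup does not enrich it. A variant would therefore need roughly three to six copies to be seen dependably. One or two copies fall below that limit, and a recently arisen variant could easily be confined to so few.

The colleague is right. Clean traces support only the conclusion that no exon 1 variant is present in more than roughly 10 to 20% of the amplified copies. They do not show that all copies are identical or that the exon is free of variation. A variant shared by nearly every copy would also give a single peak, so the sequence should be compared with the reference. Finding single-copy variants calls for deep sequencing of the amplicons with a high-fidelity polymerase and a detection limit near 1%, checked with a 1:29 mixture of known templates.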